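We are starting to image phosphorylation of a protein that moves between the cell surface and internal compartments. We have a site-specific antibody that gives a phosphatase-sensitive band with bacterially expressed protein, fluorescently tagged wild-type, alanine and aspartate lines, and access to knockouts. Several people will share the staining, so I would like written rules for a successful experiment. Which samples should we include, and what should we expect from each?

A tag shows all of a protein, while your antibody shows only the modified share, which may be a transient pool somewhere else. Requiring untreated wild-type membranes to stain could therefore reject good work. Your recombinant band cannot tell you what cells will show.

1. Run wild-type, dephosphorylated, alanine and aspartate proteins on one blot. If only wild type and aspartate react strongly, try aspartate as a staining positive. Its epitope survives phosphatases, so it may stain membranes where wild type cannot.
2. Examine trafficking. If alanine internalizes slowly, look for phosphorylated protein inside.
3. Most importantly, stain wild type with and without a treatment that traps that pool. Measure intensity and tag overlap separately for surface and interior.
4. Give the same treatment to alanine cells and a knockout that also lacks cross-reacting relatives.
5. Set cutoffs over independent runs. Pass those with tag-matched aspartate staining and an internal gain confined to wild type. Fail those where established positives vanish or negatives imitate them.

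The supporting evidence involves one antibody and overexpressed protein, so confirm each expectation with yours. Internal staining alone does not show that phosphorylation causes departure.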